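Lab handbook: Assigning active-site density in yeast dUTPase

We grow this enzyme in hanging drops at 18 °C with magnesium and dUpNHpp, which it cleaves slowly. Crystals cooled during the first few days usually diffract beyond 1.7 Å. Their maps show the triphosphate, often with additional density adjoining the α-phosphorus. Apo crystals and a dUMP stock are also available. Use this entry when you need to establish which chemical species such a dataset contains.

1. Reserve identical analogue drops to age, and never replenish them, because fresh analogue maintains substrate. These supply the product reference. Product generated there can hold its post-inversion pose without ordered metal or leaving group.
2. Assay the drops for the first-order rate constant k. Harvest around 3/k (95% conversion) and later, because crystal rates may differ.
3. Require omit maps with a sharp monophosphate and no β- or γ-phosphate, so that completion is established independently.
4. Build the phosphate from ligand-free refinements of several crystals to avoid importing a pose.
5. Superpose this model and a dUMP soak on the early structure, looking for an oxygen in the additional density. Added dUMP can relax away from that site, falsely suggesting a pentacovalent intermediate. The precedent is only one enzyme, so if our poses agree, either serves.
6. Refine tetrahedral substrate at q and tetrahedral aged product at 1 − q. Estimate q from the leaving group, which reports substrate alone if it departs after cleavage.
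7. Confirm weak leaving-group density, inflated leaving-group B-factors at full occupancy and fading attacking water, because fit alone cannot exclude an intermediate.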